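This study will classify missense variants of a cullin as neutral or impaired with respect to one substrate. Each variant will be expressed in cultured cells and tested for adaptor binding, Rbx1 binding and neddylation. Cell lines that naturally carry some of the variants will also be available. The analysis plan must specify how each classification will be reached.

Signals in these three assays are generated by complex formation and cullin modification, and none requires substrate capture or destruction. CUL3 E358Q expressed in cultured cells is normal in all three but fails to lower EWS–FLI1. Binding of that substrate to SPOP is also reduced, although the limiting fault could be either capture or ubiquitin transfer. Because other combinations cannot be presumed affected or spared, we will proceed as follows.

1. Variants with a clear loss of adaptor binding, Rbx1 binding or neddylation will be classified as impaired without further testing.

2. For all others, substrate abundance will be the primary outcome, because it responds to failure of either capture or transfer. Variant and wild type will be expressed at several matched, nonsaturating levels beside empty vector, with no proteasome inhibitor.

3. A run will count only if wild type clearly lowers the substrate relative to empty vector. Otherwise, conditions will be adjusted and the run repeated.

4. Adaptor–substrate binding will be the secondary outcome. Variant and wild-type samples will be compared at equal substrate input, so that undegraded protein cannot conceal weak binding. Normal binding will not override an abundance defect.

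5. Where a variant reproducibly lowers the substrate less, half-life will be measured to confirm slower turnover. No mechanism will be assigned from these results.

6. The cullin and adaptor will be depleted separately in carrier and wild-type lines, with each depletion verified. A substrate rise confined to wild-type lines will suggest an impaired pathway, without attributing it to the variant. A rise in both will not clear the variant, since partial activity or a wild-type allele could account for it. This test has not been evaluated against alternatives and will serve as support.

Variants that reproducibly leave more substrate than wild type will be denied a neutral classification. Those that match it across doses will be reported as functional for this substrate under the tested conditions.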